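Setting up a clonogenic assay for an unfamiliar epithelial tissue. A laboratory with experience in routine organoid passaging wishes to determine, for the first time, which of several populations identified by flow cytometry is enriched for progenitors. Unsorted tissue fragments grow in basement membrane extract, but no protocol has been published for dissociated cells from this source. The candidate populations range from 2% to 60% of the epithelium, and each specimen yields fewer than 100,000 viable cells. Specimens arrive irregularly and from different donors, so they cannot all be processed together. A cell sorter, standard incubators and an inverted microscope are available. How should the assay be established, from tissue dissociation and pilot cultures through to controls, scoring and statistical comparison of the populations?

Establish growth from unsorted single cells first, then compare populations within each donor at low density.

1. Digest with collagenase and DNase for 30 to 60 minutes, then TrypLE for 5 to 10 minutes, and strain at 40 µm. Confirm that the marker epitopes survive.
2. Pilot on fragment-derived organoids to spare tissue, then on two fresh specimens. Seed 100, 500 and 2,000 cells per 10 µl dome in the fragment medium with 10 µM Y-27632. If growth fails, try Wnt, R-spondin, A83-01 or feeders.
3. Sort live EpCAM-positive singlets through a 100 µm nozzle. Plate triplicates at two densities where counts scale with input. The 2% population may yield only several hundred cells, so use limiting dilution if colonies are scarce.
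4. Include unsorted, stained but unsorted, and sorted total epithelial cells each time to reveal handling losses. Keep one matrix lot.
5. Check for clumps on day 1. Count blind on a fixed day, around day 12, above a preset diameter such as 50 µm. Passage to test self-renewal.
6. Populations making small clones can look falsely poor in progenitors. To check in your tissue, grow each at one cell per well, then dissociate and replate wells separately onto feeders, including apparently empty ones. If those yield colonies, score by replating, reporting positive wells separately from colonies per clone. Without this check, claim only visible organoid formation.
7. Aim for five or six donors, treating donors as the replicates. Compare log efficiencies in paired tests, or use a binomial mixed model, correcting for multiple comparisons.

Report both efficiency and share of total colonies, since an abundant population can contain most progenitors without being enriched.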